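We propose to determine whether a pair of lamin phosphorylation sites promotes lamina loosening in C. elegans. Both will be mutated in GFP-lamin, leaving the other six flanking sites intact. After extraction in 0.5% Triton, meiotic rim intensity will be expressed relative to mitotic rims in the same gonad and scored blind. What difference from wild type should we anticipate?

Slide-to-slide brightness is already handled by your internal normalization. My reservation is that the outcome may need only a fraction of the system, in which case considerable damage goes unreported. Old mice can produce nearly normal inner-ear emissions after losing many of the cells responsible, possibly because the rest are enough. Your six surviving sites probably sustain extraction too, so you may find no difference and wrongly reject the hypothesis.

Although evidence is limited, normal extraction in a two-site mutant can coexist with near loss of lamin's movement from rim to interior. Please make that movement a primary endpoint, measured in unextracted gonads. Obtain background-corrected rim-to-interior ratios from equatorial confocal sections, and divide the transition-zone average by the mitotic average for each gonad. If the pair contributes, predict a value below 1 in wild type and closer to 1 in the mutant.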